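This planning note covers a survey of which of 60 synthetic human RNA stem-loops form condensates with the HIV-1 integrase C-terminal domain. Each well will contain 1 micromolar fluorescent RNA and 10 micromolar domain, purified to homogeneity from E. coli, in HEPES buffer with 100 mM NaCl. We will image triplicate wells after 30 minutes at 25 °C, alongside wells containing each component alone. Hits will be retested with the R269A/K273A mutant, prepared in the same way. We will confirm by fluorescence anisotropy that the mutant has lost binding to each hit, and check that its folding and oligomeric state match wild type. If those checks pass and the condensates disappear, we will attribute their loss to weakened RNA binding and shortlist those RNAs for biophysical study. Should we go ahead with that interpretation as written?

The interpretation would fail if the condensates did not depend on RNA binding, or if the mutant lost them for an unrelated reason.

Protein self-condensation and RNA aggregation are addressed by the single-component wells. Carried-over bacterial nucleic acid is conceivable for a basic domain, but purification to homogeneity and a requirement for added RNA make it a poor explanation. Misfolding and altered oligomerization are tested directly, and loss of binding is measured for every hit rather than assumed.

A subtler possibility arises because condensation often rises and then falls as the ratio of RNA to protein increases. Excess RNA can saturate the protein and dissolve the network, so a less positively charged mutant might simply have moved outside its condensation window. However, dissolution by that route requires the mutant still to bind RNA, which would show in the anisotropy and fail the planned check. The same behaviour could make the survey miss some stem-loops at its single composition, but that limits the completeness of the shortlist without undermining its hits.

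The two substitutions might also weaken transient protein contacts within the dense phase, which an oligomeric-state measurement could miss. Yet if neither component condenses alone, their association is needed, and its measured loss is sufficient to explain the result. An additional effect on protein contacts would not change which RNAs deserve study. Likewise, removing two positive charges may weaken general electrostatic attraction rather than specific recognition, but that is still weakened RNA binding, and the note claims no sequence specificity.

The interpretation should go ahead as written. Most hits are expected to lose both binding and condensation with the mutant, and where the stated checks pass, attributing the loss to weakened RNA binding warrants fairly high confidence.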